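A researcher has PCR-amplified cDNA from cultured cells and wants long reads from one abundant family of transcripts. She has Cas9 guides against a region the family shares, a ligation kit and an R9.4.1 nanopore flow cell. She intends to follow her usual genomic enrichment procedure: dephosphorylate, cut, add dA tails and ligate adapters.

**Will phosphatase silence the background?**

No. Short cDNA carries abundant 3′ hydroxyls, which apparently still join one adapter strand. Expect over half the available pores to show adapter without delivering inserts.

**What should she change?**

Before dephosphorylating, she should block those ends with terminal transferase and ddGTP (37 °C, two hours), heat-inactivate and bead-purify. After cutting, she should digest bound Cas9 with a thermolabile protease, then inactivate it. Digestion alone can roughly quadruple yield.

**How will she know blocking worked?**

Evidence is limited, so she should watch the first 30 minutes. Adapter occupancy should nearly disappear.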